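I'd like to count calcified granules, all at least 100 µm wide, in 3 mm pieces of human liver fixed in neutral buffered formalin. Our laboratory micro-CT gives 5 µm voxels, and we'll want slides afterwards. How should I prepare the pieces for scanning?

Most people would ask about resolution, but twenty voxels across your smallest granule is plenty. A better question is whether the target stands apart from its surroundings, since near-equal densities are easily confused in a weak beam. That probably explains why liver microanatomy in wax shows up for some groups and eludes others. Anyone seeking sinusoids should pilot paraffin, then freeze-dry if necessary and embed later, accepting shrinkage to about a third of the volume.

That difficulty requires a faint target. Calcium mineral absorbs X-rays far more strongly than tissue or wax, so your granules will be bright even if the liver looks blank. Embed routinely in paraffin, unstained and without decalcifying. Check the first reconstruction as you would on any scanner, count the granules, and cut your slides.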